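**Fluorescence can survive paraffin**

Strongly expressed green and red fluorescent proteins can stay directly visible in mouse lung after two days in formalin followed by paraffin embedding. Antibodies brighten the signal but show a similar overall distribution. Going straight to immunostaining can therefore add an overnight incubation that you do not need.

To locate strongly expressing cells, your best bet is to image native fluorescence first and keep an adjacent section for staining.

**How far it holds**

This holds for TagGFP2 and mScarlet expressed from a strong poxviral promoter in vaccinia-infected cells, in 5 μm lung sections processed through 10% neutral formalin, ethanol, xylenes and paraffin. Abundant protein may leave enough surviving fluorescence to see, but the particular proteins or processing could instead be responsible.

Results differ between labs, and even well-expressed reporters can lose most or all of their signal. Before relying on direct imaging with your own reporter, tissue and processing, compare an unstained section known to express the reporter with a reporter-negative section and an immunostained adjacent one. Trust native signal that exceeds the control and matches the stain, use antibodies or frozen sections if it misses many cells, and recheck expression and the antibody if both methods show nothing.

Immunostaining remains the right choice for weak expression or counting dim cells. A blank unstained section does not prove that expression is absent.

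**Preparing and imaging sections**

The following procedure is workable, with conventional starting times and temperatures.

1. Process a reporter-negative section alongside your sample, ideally with similar inflammation or damage, to account for autofluorescence.
2. Warm the slides on a hot plate at about 60°C just until the wax melts.
3. If wax remains, try two 3-minute xylene changes, checking on a spare section that the signal survives.
4. Rehydrate through 95% ethanol, 75% ethanol and distilled water for about 3 minutes each.
5. Mount in aqueous antifade medium containing DAPI. Skip blocking, antibodies and heat-based antigen retrieval, since retrieval may quench the remaining fluorescence.
6. Find the anatomy with DAPI on a widefield microscope, then image the reporter. Expose just below saturation in the brightest cells, and use identical settings for the control.

Accept signal that follows cell outlines and clearly exceeds that of matching control structures. With a single reporter, objects glowing in both green and red are probably autofluorescent.

**What to do by default**

Dewax, rehydrate, mount with DAPI and image beside a negative control. Keep an adjacent section so that you can follow up weak, absent or doubtful signal with antibodies.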